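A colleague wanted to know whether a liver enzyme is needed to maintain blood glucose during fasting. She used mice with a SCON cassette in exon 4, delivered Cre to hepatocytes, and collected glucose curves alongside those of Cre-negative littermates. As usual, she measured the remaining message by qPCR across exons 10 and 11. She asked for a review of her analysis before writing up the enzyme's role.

The glucose curves cannot be interpreted until she knows what the remaining message encodes. The cassette's donor survives Cre and can join exon 5 directly, discarding both the engineered stops and the rest of exon 4. Where this happens, it can affect some transcripts without Cre and virtually all with it. Her assay counts them as intact.

She should first count the exon 4 bases downstream of the insertion. If the number is divisible by three, skipping could leave a working enzyme, and normal glucose would prove little. A suitable site gives a frameshift and an early stop when those bases are lost.

Next, she should assay the junction of that segment with exon 5 in wild-type, Cre-negative and recombined livers. For both assays, percent of wild type is 100 × 2^(−ΔΔCt). A lower value at the new junction supports skipping, which sequencing RT-PCR products can confirm. She should also blot for the enzyme and add wild types to the fasting experiment.

Alleles differ, and nobody knows how common skipping is, so her own samples must decide.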